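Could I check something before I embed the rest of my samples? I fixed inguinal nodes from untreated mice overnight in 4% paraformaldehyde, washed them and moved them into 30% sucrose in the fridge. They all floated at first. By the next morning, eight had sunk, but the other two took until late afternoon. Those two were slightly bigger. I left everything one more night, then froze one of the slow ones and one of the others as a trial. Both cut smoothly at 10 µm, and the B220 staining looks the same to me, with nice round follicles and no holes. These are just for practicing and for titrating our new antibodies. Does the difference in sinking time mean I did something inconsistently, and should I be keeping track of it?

No, nothing suggests you did anything inconsistently, and you don't need to track it. Bigger nodes take longer to equilibrate with sucrose, and a little attached fat adds buoyancy. What matters is that they all sank, and your trial showed that a slow one cuts and stains just as well.

Go ahead and embed the rest:

1. Trim any obvious fat and blot off the surface sucrose, which helps the OCT grip the tissue.
2. Let the nodes sit in OCT for 15 to 30 minutes, then position them flat at the bottom of the mold and remove nearby bubbles. Putting two or three in one block gives you more tissue per slide for titrations.
3. Freeze them as you did the trial pair, and store the blocks tightly wrapped at minus 80°C.
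4. Let each block warm to cryostat temperature, around minus 20°C, for half an hour before cutting.

For the titrations, use neighboring sections and identical imaging settings. If a new antibody gives nothing at any dilution, try a node fixed for just two to four hours before blaming the antibody, since some epitopes tolerate overnight paraformaldehyde less well than B220 does. For future batches, two nights in sucrose is an easy routine.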